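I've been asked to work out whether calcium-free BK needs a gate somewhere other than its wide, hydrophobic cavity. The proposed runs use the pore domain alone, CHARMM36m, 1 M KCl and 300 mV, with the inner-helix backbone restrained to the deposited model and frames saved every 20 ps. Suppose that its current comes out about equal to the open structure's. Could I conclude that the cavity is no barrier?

I'd be ruling out a mechanism using a model in which its moving parts are clamped. That makes a negative result uninformative, since I would see nothing whether the mechanism were absent or merely disabled.

What would this cavity need in order to block ions? It would have to lose water, and in BK that depends on the inner helices coming slightly closer and presenting their hydrophobic side chains to the pore. Those are exactly the helices being held. Equal currents are what the clamp produces, and I could end up hunting for a gate in the filter for no good reason.

So a restrained pore that conducts doesn't show that the channel is open. I'll hold both structures for just 50 ns to wet them, then lift every protein position restraint for 200 ns or more without voltage, until water counts and helix distances settle. Five to ten free replicas of about 1 µs at 300 mV will follow. If the calcium-free tetramer stays intact, tightens modestly and reproducibly, and falls far below the control in water and current, I'll call it non-conducting. I'll report deposited and relaxed conformations separately, without claiming that the relaxed one is the physiological closed state.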